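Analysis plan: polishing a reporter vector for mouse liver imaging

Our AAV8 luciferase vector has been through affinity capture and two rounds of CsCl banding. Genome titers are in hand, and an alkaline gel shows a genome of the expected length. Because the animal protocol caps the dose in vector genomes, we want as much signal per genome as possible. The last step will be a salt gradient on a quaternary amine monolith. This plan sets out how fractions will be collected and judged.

Both running buffers will contain 10 mM MgCl₂, because magnesium determines what the column separates. CsCl banding leaves in full capsids that expose the negatively charged VP1-unique region (VP1u) and may transduce less well. They form a late peak at this concentration. Without magnesium they largely overlap the product, so tail trimming would miss many. The customary 2 mM is unverified for AAV8.

Buffer A will also contain 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188, and buffer B will add 1 M NaCl. We will dilute the feed in magnesium-free A, equilibrate and wash with complete A, and elute linearly to about 250 mM NaCl. The main full peak will be pooled by position and promptly neutralized.

Reinjection will check that fractions keep their elution conductivities. Intact particles will be probed with a VP1u antibody, alongside controls heated at 60°C for 15 minutes.

Evidence for lower potency is thin and limited to cultured cells, so we will compare fractions at several matched genome doses, expecting only a modest gain.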